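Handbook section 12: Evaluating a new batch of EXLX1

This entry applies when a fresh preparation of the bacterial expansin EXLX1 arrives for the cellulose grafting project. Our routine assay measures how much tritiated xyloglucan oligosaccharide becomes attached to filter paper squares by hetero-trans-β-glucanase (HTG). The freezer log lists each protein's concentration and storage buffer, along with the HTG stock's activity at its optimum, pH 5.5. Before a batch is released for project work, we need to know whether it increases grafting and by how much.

Assay HTG with and without the new batch at pH 4.5, 5.5, 6.0 and 6.8. Expect the most stimulation at 4.5, some at 6–6.8 and little or none at 5.5. Testing only at the optimum could therefore get a good batch thrown away.

1. Measure the pH of scaled-up mock reactions, because the storage buffers can pull it off target.
2. Lay out at least triplicates of both treatments at each pH, plus inactivated-enzyme blanks. Each pH needs its own baseline because HTG's unaided rate changes too.
3. Include plain and 6 M NaOH-pretreated squares, since HTG is far more active on pretreated cellulose.
4. Soak each 20 mg square with 0.4 µg EXLX1 in 20 µL. Give controls matched buffer so that salts cannot explain a difference.
5. Start with 10 µL containing HTG, 1 kBq oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA), and hold at 22°C. Choose the dose and duration from a 24-hour time course so that all reactions stay linear, as a plateau conceals rate differences.
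6. Quench with formic acid. To strip noncovalently bound label, use 6 M NaOH for 12 hours at 20°C, then one hour at 100°C. Hot alkali requires face protection and resistant vessels. Rinse under running water overnight, then dry and count.
7. Log the ratio and the difference of blank-corrected rates at each pH, because weak baselines exaggerate ratios.
8. Confirm specificity at a responsive pH. Stimulation should increase over 0, 0.4 and 0.8 µg EXLX1, with no product when HTG is omitted. Persistence in 16.7 mg/mL BSA argues against mere blocking of enzyme adsorption. Loss of stimulation with soluble mixed-linkage glucan points to cellulose accessibility.

The expected pattern rests on limited work with unpurified proteins, so repeat the whole scan for every batch.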